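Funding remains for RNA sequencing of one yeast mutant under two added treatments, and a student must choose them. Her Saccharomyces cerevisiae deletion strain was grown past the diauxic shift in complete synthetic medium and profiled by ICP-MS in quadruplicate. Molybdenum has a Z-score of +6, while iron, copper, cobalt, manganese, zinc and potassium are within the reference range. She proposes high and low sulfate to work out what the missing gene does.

**1. Which hypothesis should guide her choice?**

She should start with iron deficiency, including deficiency caused by poor copper supply. When nutrients are plentiful, a defect in copper-dependent, high-affinity iron uptake can produce exactly this profile, normal iron included. Sulfate treatments could spend her budget on the wrong pathway.

**2. What should she do before ordering the sequencing?**

She should measure growth with an iron chelator and induction of the iron regulon, then see whether extra iron or copper restores growth and normal Mo. If so, those supplements are the informative treatments. She should also test glycerol growth with and without them. Mitochondrial dysfunction is the strongest alternative, and normal K and Mn do not exclude it.

**3. Could she choose future mutants by Mo alone?**

No. The Mo-only signature is known from one screen in synthetic medium, and uptake-impaired cells can show low Fe or Cu in other settings. She should select on high Mo, low Fe or low Cu, and check how FET3, FTR1 and CTR1 deletions behave in her own hands.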